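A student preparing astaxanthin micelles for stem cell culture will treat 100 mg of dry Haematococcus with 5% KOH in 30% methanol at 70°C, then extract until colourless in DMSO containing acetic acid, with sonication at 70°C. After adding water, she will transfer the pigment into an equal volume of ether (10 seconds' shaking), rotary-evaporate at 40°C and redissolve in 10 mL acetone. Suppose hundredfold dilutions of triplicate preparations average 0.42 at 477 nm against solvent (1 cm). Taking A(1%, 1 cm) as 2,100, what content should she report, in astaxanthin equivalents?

The alkaline methanol treatment destroys chlorophyll, which would otherwise interfere with the measurement, while leaving the carotenoids in the cells. Hot DMSO then penetrates the tough cyst walls and extracts the pigment, and the acetic acid neutralises residual alkali. A colourless residue indicates essentially complete extraction. Adding water drives the hydrophobic pigment into ether, which is easily removed so that the absorbance can be read in a known volume of acetone.

Astaxanthin can oxidise, so it is reasonable to ask whether shaking it in ether and drying it warm would lower the result. That would require an appreciable fraction of its conjugated chains to be destroyed during handling. Here the shaking lasts ten seconds, and ether evaporates within minutes at 40°C under reduced pressure, with little oxygen present and evaporation cooling the sample. These conditions are milder than the extraction itself, and with ordinary fresh solvent any loss should be too small to change the reported content.

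An A(1%, 1 cm) of 2,100 means that a solution of 1 g per 100 mL, or 10 mg/mL, would have an absorbance of 2,100 in a 1 cm cell.

Correcting for dilution gives an absorbance of 0.42 × 100 = 42 for the acetone stock.

Its concentration is therefore (42 ÷ 2,100) × 10 mg/mL = 0.20 mg/mL.

The 10 mL of stock contains 2.0 mg of pigment, obtained from 100 mg of dry algae.

The result is expressed in equivalents because the reading at 477 nm includes free astaxanthin, its esters and small amounts of other carotenoids. She should report **20 mg of astaxanthin equivalents per gram of dry biomass, or 2.0% by dry weight**.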